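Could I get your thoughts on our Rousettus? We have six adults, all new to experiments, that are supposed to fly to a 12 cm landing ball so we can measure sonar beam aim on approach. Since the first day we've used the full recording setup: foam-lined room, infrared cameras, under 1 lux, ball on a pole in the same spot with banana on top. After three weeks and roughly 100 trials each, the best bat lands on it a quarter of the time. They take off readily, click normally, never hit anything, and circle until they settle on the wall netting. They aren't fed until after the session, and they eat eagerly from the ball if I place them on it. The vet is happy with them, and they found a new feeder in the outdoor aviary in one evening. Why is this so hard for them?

Most likely it's too dark for learning. Rousettus can reach a familiar perch under 1 lux but may struggle to learn one there, probably because they learn layouts by sight. That isn't certain, so check whether light improves landings.

1. Train at about 28 lux, with the ball fixed, until each bat lands on 80% of trials on two consecutive days, counting landings after circling. Then dim to recording level, changing nothing else, and retrain to that criterion. If they stall, try more lit practice or gradual dimming.
2. Shape the flight, since placing them on the ball doesn't teach the approach. Let each bat crawl on from your hand, then cross 20 cm, 50 cm, a metre and onward. Advance after four successes in five, and step back after two failures.
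3. Check your videos for aborted landings. Never approaching suggests a training gap, whereas touching and leaving suggests poor grip or wobble, so add mesh and brace the pole.
4. Make the netting less rewarding. End wall landings without food, and delay supper by a variable interval so waiting doesn't pay, watching weights. Cover favourite spots if necessary.

Also put an identical baited ball in the aviary for free nightly practice. If a week brings little progress, start with a larger platform and shrink it, or pair slow learners with your best bat.

Keep the pole position fixed for recording, since even a 15 cm shift can leave them aiming at the remembered spot.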